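A tone that plunges from a very high pitch is often labelled "up". Listeners asked about its direction respond partly to its overall height, even when starting pitches are randomized. Their answers therefore make high sounds seem to rise more often than they do.

Genes linked to disease offer a second case. Their network connections look unusual beside those of random genes, but part of that distinction belongs to the cellular jobs they tend to do. In both cases, an accompanying trait moves the result, and the property under study gets the credit.

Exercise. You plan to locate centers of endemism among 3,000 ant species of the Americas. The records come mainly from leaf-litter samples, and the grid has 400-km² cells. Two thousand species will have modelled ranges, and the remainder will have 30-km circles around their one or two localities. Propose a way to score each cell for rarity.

Solution. Something besides biology varies among the things being scored, namely how often they have been observed, and whatever enters a score can decide who tops it. Having few records corresponds to high pitch or gene function, and apparent rarity to "up" or unusual connections. With the conventional inverse-area weight, 1/A, an ant that really occupies 80,000 km² but was caught once gets 28 times its proper weight, all around one site. Sampling spots would be announced as centers.

Tones and genes can be matched on the interfering trait, but matching would not recover these unknown ranges. Instead, keep all species and soften the weights across areas far exceeding the circles. Sum 1/(A + 60,000 km²) in each cell, treating this constant, about twenty circle areas, as a first guess. Remap at 0, 5,000, 15,000, 30,000 and 120,000 km², and select the smallest value at which circle-sized islands mostly vanish while small, thoroughly recorded centers persist.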